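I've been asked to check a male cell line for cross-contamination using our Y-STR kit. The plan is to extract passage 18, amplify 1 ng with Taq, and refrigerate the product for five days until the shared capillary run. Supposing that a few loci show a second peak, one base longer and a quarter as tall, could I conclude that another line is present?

I'd be inferring what was in the cells from a mixture left free to react, and such mixtures accumulate products at their precursors' expense. It reminds me of the beetle metabolite that converts spontaneously during purification, so that an enzyme gets credit for the workup's product. My second peak could likewise come from the first, and I'd discard a clean culture.

A-tailed fragments can gain another untemplated base at 4°C, probably from residual Taq, and that height fits five days at a susceptible locus. Heating before injection won't undo it. I'll arrange an immediate run and put the remainder into three volumes of formamide straight after cycling. Only peaks present in the fresh trace will count towards contamination.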